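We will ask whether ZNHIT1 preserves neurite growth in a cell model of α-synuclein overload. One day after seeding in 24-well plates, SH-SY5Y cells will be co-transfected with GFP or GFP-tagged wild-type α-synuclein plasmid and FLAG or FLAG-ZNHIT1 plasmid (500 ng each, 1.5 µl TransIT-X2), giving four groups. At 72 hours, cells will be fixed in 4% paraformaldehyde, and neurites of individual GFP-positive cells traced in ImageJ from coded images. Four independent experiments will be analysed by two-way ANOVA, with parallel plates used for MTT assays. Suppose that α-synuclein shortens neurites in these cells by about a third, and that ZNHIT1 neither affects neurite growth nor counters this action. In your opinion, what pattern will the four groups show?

Both GFP groups should have similar neurite lengths, about 100% of control, and both α-synuclein groups should sit near 67%, with or without ZNHIT1. The ANOVA should show an α-synuclein main effect, with no ZNHIT1 effect or interaction beyond chance.

Unequal expression could mimic protection if FLAG-ZNHIT1 lowered α-synuclein production substantially more than the FLAG plasmid did. However, every well receives the same DNA mass and reagent volume, the control partner plasmid balances the transfection, and only GFP-positive cells are traced. Modest remaining differences in dose should shift mean length little against a one-third deficit. The expected result is therefore two nearly parallel lines, with equal shortening and no rescue.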